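Between days three and seven, a culture of HIV-infected primary T cells can lose much of its integrated viral DNA per cell. Cells expressing viral genes probably fall behind, leaving uninfected cells and silent copies to dominate.

On a yeast CRISPR plate, large colonies tend to be unedited if the plasmid repeats its GAL1 promoter. Recombination probably rids them of the taxing editing machinery. In both cases, growth seems to promote whatever escapes a cost.

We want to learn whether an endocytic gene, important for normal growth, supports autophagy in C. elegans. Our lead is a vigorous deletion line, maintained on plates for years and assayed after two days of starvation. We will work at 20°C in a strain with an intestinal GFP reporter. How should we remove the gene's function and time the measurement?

A supposedly harmful change has been bred through many generations, giving any compensating variant time to spread.

| Case | Cost | Probable or possible winner |
|---|---|---|
| T cells | Viral expression | Cells without it |
| Yeast colonies | Cutting and repair | Plasmid recombinants |
| Worms | Impaired endocytosis | Suppressor carriers |

The old line may thus exaggerate how much starvation a new mutant can bear. Unlike the yeast recombinants, suppressed worms would pass genotyping.

This needs testing in worms, but it has a precedent. Fresh yeast end3Δ cells die extensively in overnight rapamycin, while a probably suppressed library strain survives. Compare the old line with a new deletion for growth and for survival early and late in starvation. If the new mutant is sicker, use an auxin-inducible degron, confirm depletion just before starvation, and score early autophagic puncta while the animals are healthy, including auxin-treated worms without the degron.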